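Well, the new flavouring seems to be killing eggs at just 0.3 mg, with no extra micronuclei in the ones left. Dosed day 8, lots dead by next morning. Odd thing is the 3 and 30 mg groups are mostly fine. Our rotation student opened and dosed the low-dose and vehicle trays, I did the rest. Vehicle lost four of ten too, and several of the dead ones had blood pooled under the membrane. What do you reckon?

That looks like handling injury. The vehicle eggs died too, a hundred times the dose was tolerated, and the losses follow who opened the trays. Overnight deaths with pooled blood suggest that chorioallantoic vessels were torn by forceps, shell fragments or the pipette tip.

Also ask whether those trays sat out longer or got a different vehicle bottle or volume. To settle it, each dose ten spare eggs with the same vehicle, mix them across trays and candle the next morning. Watch the student's technique, as it's usually easy to fix:

- Candle and mark the air cell, then open well inside the line.
- Keep the forceps shallow and leave the inner membrane intact.
- Drip warmed solution on without touching the membrane.
- Seal and return eggs in small batches, recording and replacing any that bleed on opening.

I wouldn't report toxicity at 0.3 mg or call this run negative, because the vehicle control is compromised. Repeat once the student can keep about nine in ten alive, with each of you dosing half of every group. Since 30 mg was tolerated, try 10, 30 and 100 mg, the usual limit, if solubility allows. If you both lose eggs in the practice run, try fresh vehicle and check the incubator and egg batch first.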